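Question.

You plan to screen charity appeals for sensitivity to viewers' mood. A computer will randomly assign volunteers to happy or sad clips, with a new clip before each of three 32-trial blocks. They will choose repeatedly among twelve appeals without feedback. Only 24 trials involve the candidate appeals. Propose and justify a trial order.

Model answer. One might fear that more generous people will choose the happy clips, but random assignment prevents that.

The real concern is that one manipulation is applied repeatedly, since responses often weaken as exposure continues. Fruit flies whose egg development is arrested by cold, for example, can resume making yolk while still chilled. If viewers similarly escape the clips' influence, candidates shown late will look insensitive to mood and be wrongly discarded.

In these tasks, renewed clips can go on changing self-reported mood while their effect on choices contracts sharply, through an unknown cause. Dividing the trials equally could remove a third to a half of the effect. I would place all 24 candidate trials in the first block, in random order among eight fillers, and preregister that block's group difference as the primary test. Secondary trials would come afterwards.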